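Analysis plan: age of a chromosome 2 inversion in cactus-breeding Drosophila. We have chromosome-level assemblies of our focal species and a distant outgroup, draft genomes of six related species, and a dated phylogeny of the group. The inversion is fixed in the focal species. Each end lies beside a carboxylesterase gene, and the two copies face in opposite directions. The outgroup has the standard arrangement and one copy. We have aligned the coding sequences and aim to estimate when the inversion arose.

The primary estimate will come from which species share the inversion. We will score both junctions in all six relatives and map the carriers onto the dated phylogeny. Their common ancestor sets the younger limit, and their split from the nearest noncarriers sets the older limit.

Divergence between the esterases cannot replace this bracket. It dates the inversion if repair of staggered breaks created the second copy. However, an inversion that breaks between older tandem copies also leaves one at each end, oppositely oriented, and their divergence could then double the apparent age. Our outgroup cannot exclude a tandem duplication after its own split, and such breaks are too common to dismiss by parsimony.

We will next align the breakpoint regions with each other and with the standard arrangement, including noncoding DNA. Shared intergenic sequence and truncated or decayed genes will support staggered breaks. Two complete genes, especially within a tandem family, will suggest earlier duplication.

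We will place the duplication on a gene tree that includes neighboring esterases and outgroup genes. Adjacent copies in a closer uninverted relative will count as strong evidence that duplication came first.

Duplication age will be calculated as T = K/(2r), where K is corrected divergence per site and r is the per-lineage neutral rate, about 0.011 per site per million years. We will use synonymous sites for intact genes and noncoding sites for duplicated segments, excluding transposons.

We will adopt T for the inversion only if it fits the bracket, allowing for uncertainty, and the structure indicates staggered breaks. If T is clearly older, we will plot the inversion as the bracket and the duplication separately. Without a bracket or informative structure, T will be reported as an approximate maximum.

Gene conversion after inversion would invalidate that maximum, and ancestral polymorphism could make the inversion older than its bracket. We will apply no correction factor, because too few cases have been examined to support one.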